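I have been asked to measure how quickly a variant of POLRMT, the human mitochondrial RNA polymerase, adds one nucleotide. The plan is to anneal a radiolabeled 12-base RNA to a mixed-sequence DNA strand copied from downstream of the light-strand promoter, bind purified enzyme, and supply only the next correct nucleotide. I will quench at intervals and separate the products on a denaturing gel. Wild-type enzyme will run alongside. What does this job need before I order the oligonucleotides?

A labeled RNA, this polymerase and a lone nucleotide remind me of the trouble at the light-strand start site. There the purified human machinery has to begin on three identical bases. A dinucleotide fed just the repeated nucleotide gains extra copies, and one fed just the fourth-position nucleotide becomes a dead end. If I were initiating there, I would order the trimer covering positions +1 to +3.

But my RNA will be twelve bases long and annealed before the enzyme arrives. This is a preassembled RNA:DNA scaffold, and the polymerase only has to elongate it. Borrowing DNA from near the promoter doesn't introduce an initiation step, so I have no initiating primer to choose.

The standard analysis therefore applies. For each time point, I will divide the counts in extended RNA by the counts in extended plus unextended RNA. I will fit that fraction against time to an exponential and compare the two enzymes' observed rates at matched nucleotide concentrations. I am ordering the scaffold as designed.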